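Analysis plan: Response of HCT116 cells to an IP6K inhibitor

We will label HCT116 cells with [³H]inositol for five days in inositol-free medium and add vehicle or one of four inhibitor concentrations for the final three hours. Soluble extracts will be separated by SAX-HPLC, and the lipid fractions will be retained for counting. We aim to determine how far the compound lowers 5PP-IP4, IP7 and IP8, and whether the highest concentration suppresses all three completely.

Complete suppression will not be defined in advance as an empty 5PP-IP4 window. In HCT116 cells, stable deletion of IP6K1 and IP6K2 makes IP7 and IP8 undetectable yet leaves some signal there. Another IP5 isomer is the likely source, although it has not been identified. Counting that signal as 5PP-IP4 could make an effective inhibitor look incomplete.

**Reference cells.** Each labeling will include the double knockout, since either single knockout retains IP7. We will accept this control if IP7 and IP8 are undetectable and IP6 and the major IP5 match wild type.

**Integration.** Radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards must resolve on our gradient, and each must match its own sample peak between the major IP5 and IP6. These two minor peaks will be integrated separately. The minor IP5 rises in the knockout, so a shared window would combine opposing changes.

**Calculation.** Peak counts will be divided by lipid counts and then expressed relative to vehicle-treated wild type. For the peak matching 5PP-IP4, the vehicle-treated knockout's value is R. If this peak is at baseline in the knockout, we will assign it wholly to 5PP-IP4. If signal persists, we will report 1 − R as the net IP6K-dependent share. This equals the 5PP-IP4 share only if the remnant is the same in both genotypes, which the rise in the neighboring peak gives us reason to question.

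**Drug response.** Whether three hours of inhibition reproduces the stable knockout pattern is unknown. We will therefore plot both minor peaks at every concentration, with R drawn as a reference line on the 5PP-IP4 plot, and will not force the curve to level off there.

**Decision.** Residual counts in this window alone will not be taken as evidence of continuing IP6K activity. We will judge completeness alongside IP7 and IP8, describe the drug-induced decrease as inhibitor-sensitive signal, and report the knockout remnant as unidentified.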